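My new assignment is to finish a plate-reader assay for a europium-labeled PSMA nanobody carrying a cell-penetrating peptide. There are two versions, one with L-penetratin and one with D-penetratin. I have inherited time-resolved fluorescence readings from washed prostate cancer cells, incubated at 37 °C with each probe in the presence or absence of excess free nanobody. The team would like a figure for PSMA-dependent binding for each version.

What does the free nanobody actually remove? It competes at PSMA, but it may also weaken a peptide conjugate's attachment elsewhere on the cell. That would inflate the difference between my inherited wells, while incomplete competition would shrink it. I cannot even call that difference a floor. Above all, I need to see what the competitor does on cells without PSMA.

1. I will plate the positive line and a negative one, ideally its own knockout, and test each with and without competitor in replicate. Cell amount, probe concentration, competitor concentration, time and temperature must match.

2. I will repeat those four conditions with labeled nanobody that has no peptide. It should be almost entirely blocked on positive cells and hardly register on negative ones.

3. Because the cells are warm enough to internalize probe, I will collect a cold acid wash and read the surface and internal fractions separately. Standards in matching buffers will let me express each as a percentage of added probe per equal cell amount.

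4. I will compute specific binding as (positive total − positive blocked) − (negative total − negative blocked). For independent means, its standard error is the square root of the sum of the four squared standard errors. Dividing specific binding by the positive total gives the specific fraction.

5. I will compare the two blocked readings. Agreement supports the estimate. If positive cells stay higher, competition may be incomplete or the backgrounds may differ, so I will titrate competitor on both lines and mark the answer as approximate.

6. I will do all of this separately for the L and D probes, since stereochemistry can change how blockable a conjugate is.

I should remember how little is established. The idea comes from one radiolabeled nanobody, trace receptor on nominally negative cells could contribute, and the formula is unvalidated. I will therefore confirm that my negative cells lack PSMA. I cannot assume that working at 4 °C avoids the problem, as that is untested. If my negative cells ignore the competitor, I can return to simple subtraction.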